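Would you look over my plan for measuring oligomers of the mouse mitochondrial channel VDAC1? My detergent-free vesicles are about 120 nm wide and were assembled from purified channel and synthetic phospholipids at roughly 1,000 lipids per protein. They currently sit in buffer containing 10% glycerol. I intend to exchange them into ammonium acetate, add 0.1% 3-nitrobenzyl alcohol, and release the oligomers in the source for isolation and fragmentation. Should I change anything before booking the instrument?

Resolved protein peaks arise from vesicles when charged droplets dry and source activation disperses the surrounding bilayer. A supercharger assists that release, and more lipid per protein is thought to call for a stronger one.

The standard recipe becomes a questionable fit when vesicles come directly from cell membranes. Those contain around 30–50 lipids per protein and aggregate readily, so 5% glycerol is used to charge them mildly and sustain the spray. Yours were assembled at about 1,000 lipids per protein. They lack that crowding and carry the heavy lipid load the standard recipe was designed to handle, whatever the channel's original home.

Go ahead with your plan. Remove the storage glycerol by exchanging into ammonium acetate, then add the 0.1% 3-nitrobenzyl alcohol. Start from your normal proteoliposome settings and raise source activation until charge-state series resolve, keeping collision-cell energy low for the survey. Isolate each candidate oligomer and fragment it to confirm its identity. In a separate acquisition, eject subunits and check that the product masses and charges sum to those of the precursor.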